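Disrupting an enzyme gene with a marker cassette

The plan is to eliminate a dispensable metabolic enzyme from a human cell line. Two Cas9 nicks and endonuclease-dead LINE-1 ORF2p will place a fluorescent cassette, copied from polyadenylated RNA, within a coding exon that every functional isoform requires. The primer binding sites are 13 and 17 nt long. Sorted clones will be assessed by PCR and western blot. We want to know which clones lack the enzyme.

Sites this short leave indels in about half of first-strand junction reads at AAVS1 in HEK293T cells, even after sorting. Work needing exact joins should start with 30 nt sites and sequence both ends. Here, however, the cassette interrupts a required coding exon, and it disrupts that allele whether or not the joins are exact. The usual knockout checks are enough.

1. Keep the present template and sort single fluorescent cells, because the marker enriches for insertions.

2. Run PCR with one primer in the cassette and one in the flanking genome, because fluorescence alone does not locate the insertion.

3. Amplify the locus to assess the remaining alleles, because insertion into one copy can leave another working.

4. Blot for the enzyme with a validated antibody, alongside parental cells and a loading control, because protein loss is the goal.

5. Retain independent clones, so that later findings do not rest on one clone's quirks.

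Accept clones with an on-target insertion and no detectable enzyme. There is no need to score junction accuracy.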